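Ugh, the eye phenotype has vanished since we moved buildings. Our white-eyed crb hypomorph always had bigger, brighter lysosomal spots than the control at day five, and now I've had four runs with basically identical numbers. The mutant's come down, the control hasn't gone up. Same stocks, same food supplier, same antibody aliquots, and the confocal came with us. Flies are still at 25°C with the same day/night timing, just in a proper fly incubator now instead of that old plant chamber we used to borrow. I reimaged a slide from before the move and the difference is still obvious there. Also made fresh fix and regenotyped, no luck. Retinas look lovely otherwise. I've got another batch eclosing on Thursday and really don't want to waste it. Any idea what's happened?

My bet is that they're getting less light. Plant chambers are usually far brighter than fly incubators, and this phenotype needs light. Less light probably means less rhodopsin turnover loading the lysosomes, which would explain why only the mutant changed.

Before Thursday, measure light at vial height in both chambers, or get the old lamp specifications. Then split both genotypes at eclosion:

- Keep one group in the current conditions.
- Give another the old intensity and schedule, using the plant chamber or white LEDs. Without a reading, I'd start with 12-hour days at 2,100 to 2,500 lux, checking that the vials stay at 25°C. Keep nights dark, since constant light makes control lysosomes cluster too, hiding the difference.

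Stain them together on day five, adding phalloidin to confirm intact rhabdomeres. With enough light, control Arl8 spots should line up along the rhabdomere bases. If brighter light restores the difference, you have your answer. Keep spare flies until day ten in case it's merely delayed, and if that fails, match the old lamps' spectrum next.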